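A thawed bead of cartilage can have a dead surface and still score as mostly alive, because its outer layer holds few of its cells. The damage, probably caused by abrupt transfer into protein-poor medium, matters because the beads must later fuse at those surfaces.

An enzyme's change of shape can likewise go unseen. It brightens a bound fluorescent nucleotide, but product release dims the signal at the same pace, which probably explains why some traces lack the step. In both cases, one reading sums parts that behave differently.

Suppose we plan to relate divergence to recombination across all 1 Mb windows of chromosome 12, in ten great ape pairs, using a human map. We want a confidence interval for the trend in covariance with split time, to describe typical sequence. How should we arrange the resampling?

First decide what is being resampled, since this covariance also sums unlike parts. The interior is concealed like the bead's surface, while the highly recombining, fast-diverging ends oppose it as product release opposes brightening. A narrow interval could surround a slope of the wrong sign for the interior.

Removing the ends can turn a positive, rising covariance into a negative, falling one, possibly reflecting purifying selection. Findings differ between laboratories, so test this chromosome. Look for upturned ends in its divergence profile, then analyse the full length and the middle half, varying the cutoff. In each replicate, draw the same genomic blocks for all pairs, since pairs spanning one ancestral node are near duplicates. Give each of the two slopes its own interval.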